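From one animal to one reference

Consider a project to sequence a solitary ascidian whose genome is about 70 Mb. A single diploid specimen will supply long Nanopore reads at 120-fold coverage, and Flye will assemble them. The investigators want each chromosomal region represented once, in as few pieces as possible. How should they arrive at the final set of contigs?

Begin with purge_dups. One pass can leave many redundant allelic contigs, called haplotigs, and it reconstructs nothing. When they persist, assign reads uniquely across the complete assembly, remove those on flagged haplotigs, and assemble anew. Repetition eventually leaves none flagged, while contiguity generally rises in the opening rounds. Whether this outperforms re-purging and joining contigs has not been examined.

Save every round until flagging ceases. Among those retaining BUSCO completeness, select the best balance of contiguity and few duplicated orthologs, which may precede the last. Adopt it if it surpasses the re-purged, unjoined first draft.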